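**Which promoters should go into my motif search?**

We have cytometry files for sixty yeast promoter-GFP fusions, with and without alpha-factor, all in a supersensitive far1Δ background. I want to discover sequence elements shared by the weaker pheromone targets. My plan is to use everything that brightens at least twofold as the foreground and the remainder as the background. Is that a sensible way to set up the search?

**Best answer:** Rebuild both sets from scatter-normalized values before searching. Pheromone can brighten sensitized cells three- to fourfold with any promoter, far1Δ cells included, so your cutoff could fill the foreground with unregulated sequences. Filtering for dose response or Ste12 dependence fails because the general brightening shares both.

For each fusion, subtract treatment-matched autofluorescence, divide by linear side scatter, and take treated over untreated. Check that matched PGK1 and TDH3 reporters, treated alongside, now give about one. Use promoters reproducibly above those controls as your foreground, confirming their induction by mRNA.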